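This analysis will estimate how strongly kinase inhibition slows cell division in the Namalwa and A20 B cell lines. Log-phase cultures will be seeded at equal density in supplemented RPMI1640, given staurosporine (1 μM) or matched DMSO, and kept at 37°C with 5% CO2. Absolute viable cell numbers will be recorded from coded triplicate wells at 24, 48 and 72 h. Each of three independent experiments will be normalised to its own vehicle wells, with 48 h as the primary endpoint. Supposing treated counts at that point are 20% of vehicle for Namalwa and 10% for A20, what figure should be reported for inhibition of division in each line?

Let's write down what sets a viable count: the cells we seeded, plus divisions, minus deaths. Normalising to vehicle takes care of seeding density and DMSO, but death cancels only if it is similar in both arms. Would it be? Staurosporine at 1 μM is a standard way to induce apoptosis, and we should expect extensive killing of these lymphoma lines well before 48 h.

How much would that matter? If we assume a doubling time of roughly 24 h, 100 seeded cells become 400 in vehicle. Complete arrest without death leaves 100, or 25% of vehicle. Our results would correspond to 80 and 40 cells, both below the input. Faster control growth would shift those numbers, but killing could still explain most of the deficit, and the gap between lines could simply reflect susceptibility to apoptosis.

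So we cannot report a figure for inhibition of division in either line. We can report 80% fewer viable cells than vehicle for Namalwa and 90% fewer for A20, probably largely through death. To measure division, we should titrate down into the low nanomolar range, check annexin V and counts against time zero, and follow dye dilution or EdU incorporation at doses that preserve viability.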